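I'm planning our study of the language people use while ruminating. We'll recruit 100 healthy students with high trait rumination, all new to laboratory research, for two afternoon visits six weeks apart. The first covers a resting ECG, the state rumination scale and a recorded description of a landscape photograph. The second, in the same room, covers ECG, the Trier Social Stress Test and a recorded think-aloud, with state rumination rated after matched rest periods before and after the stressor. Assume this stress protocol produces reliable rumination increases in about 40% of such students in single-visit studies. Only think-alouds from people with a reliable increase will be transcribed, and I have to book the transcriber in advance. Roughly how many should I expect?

A hundred students at a response rate of 40% gives 40 transcripts. That rate comes from single-visit studies, however, and these students will meet the stressor on their second visit, so I need to decide whether the first changes anything important.

If the study ran perfectly and the count still landed far from 40, my main suspect would be familiarity. Newcomers may arrive self-conscious, which could raise their baseline rumination and leave less room for an increase. Returning to a known room, with familiar electrodes and questions, could lower that baseline and let more people cross the threshold. I would then have booked too little transcription.

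I doubt the effect would be large here, though. There is just one mild visit, six weeks earlier, and the baseline rating follows a rest period that should absorb much of the unease of arriving. Rumination in these students probably also centres on personal concerns that a familiar room does little to settle. Any comfort might slightly soften the stressor too, pushing the count the other way.

Could the first recording habituate them to the speech task? Describing a landscape involves no judging panel, self-presentation or mental arithmetic, so the threatening parts will still be new. A ceiling from high trait rumination is already reflected in a rate drawn from similar students. The matched rests also mean that both ratings follow comparable opportunities to brood. None of this gives me grounds to move the rate.

That leaves attendance and chance. Losing a tenth over six weeks, which is only a planning guess, would bring the expectation to 36. Sampling variation gives a standard deviation of about five people.

I would expect about 40 if everyone returns, or a few fewer with dropout, and book for 40. My one precaution would be to agree that the booking can move by ten in either direction. I am reasonably confident that the count will fall within that range.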